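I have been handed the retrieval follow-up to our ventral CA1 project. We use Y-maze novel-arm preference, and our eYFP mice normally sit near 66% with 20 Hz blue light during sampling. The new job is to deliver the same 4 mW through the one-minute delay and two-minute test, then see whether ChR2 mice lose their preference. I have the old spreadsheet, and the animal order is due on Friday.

My first impulse was to paste 66% into the power calculation, but those mice were scored with the laser off. With pulses running through delay and test, even eYFP mice can drop to chance. Low power does not reassure me, since the suspected cause is visual distraction. The evidence is thin, so I need to check our rig.

For now I will assume 50–55%. Mice per group are about 16 × SD²/D² for 80% power at two-sided 5%. If stimulation removes all preference and SD is 12, my old 16-point margin needs nine mice. A four-point margin needs 144, and a zero margin makes the experiment pointless.

Friday's order will therefore cover a pilot. I will shield the implants and habituate to flashes outside the maze, though neither is a proven fix. Separate tethered, opsin-free groups will get no light, sample light, or delay-plus-test light. Only clear preference in that last group justifies proceeding, and its mean and SD will set my numbers. Failing that, I will consider rewarded T-maze alternation, accepting that it measures something slightly different.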